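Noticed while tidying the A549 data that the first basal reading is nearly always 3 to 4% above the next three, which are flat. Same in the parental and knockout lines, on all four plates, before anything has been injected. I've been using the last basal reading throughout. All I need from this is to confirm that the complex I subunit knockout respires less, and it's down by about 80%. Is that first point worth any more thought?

No, it isn't. A first reading that is a few percent high and then gives way to a flat baseline is common, and usually reflects the temperature and sensors settling during the first measurement cycle. Yours appears in both lines and on every plate, which fits that explanation, and 3 to 4% has no bearing on a difference of 80%.

Using the last basal reading is the standard choice, and three flat readings show that the baseline had settled by then. Keep doing that, leave the first point in any traces you show, and state in the methods that basal respiration was taken from the final measurement before the first injection. There is no need to rerun or reanalyze anything on its account.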